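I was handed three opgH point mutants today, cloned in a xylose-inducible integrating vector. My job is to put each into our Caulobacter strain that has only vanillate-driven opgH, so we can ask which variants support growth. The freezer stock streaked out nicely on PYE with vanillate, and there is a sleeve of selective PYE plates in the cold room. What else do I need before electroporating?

I need M2G minimal plates and broth. That healthy streak only shows that the established strain tolerates PYE. Making derivatives there can still fail, perhaps because the medium is so dilute, though the cause is unproven. I could easily mistake empty plates for toxic alleles. I will therefore grow, recover, select and patch in M2G with 0.5 mM vanillate at 30°C, giving plates three to five days. If a derivative does not appear, I will check the medium and inducer before hunting through more colonies. PYE with vanillate can wait until the strains are confirmed.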